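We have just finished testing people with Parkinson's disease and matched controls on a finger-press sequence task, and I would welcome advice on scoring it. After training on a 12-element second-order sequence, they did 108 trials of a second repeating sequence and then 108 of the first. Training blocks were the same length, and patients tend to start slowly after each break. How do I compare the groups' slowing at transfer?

Most people would first subtract the two surrounding blocks from the full transfer block. Yet adjustment starts within two or three of your nine repetitions, and the return block begins with a similar period of readjustment. Both tend to reduce the score, perhaps unequally in your groups.

1. Define "early" now as trials 3 to 26, skipping the unpredictable opening pair, and "late" as trials 85 to 108.
2. Graph median correct reaction time for each repetition, from the last training block onwards.
3. Compare the groups on initial cost, meaning each person's early transfer median minus their early median in the last training block. Matching the windows allows for your patients' slow starts.
4. Quantify adaptation as early minus late transfer, less early minus late in the last training block.
5. Examine recovery by itself, and exclude the first three return repetitions from any drift correction.

Support for these windows is thin and comes from young adults' gaze. Give the full-block result as well, and rely on it if your graphs show no change during transfer.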